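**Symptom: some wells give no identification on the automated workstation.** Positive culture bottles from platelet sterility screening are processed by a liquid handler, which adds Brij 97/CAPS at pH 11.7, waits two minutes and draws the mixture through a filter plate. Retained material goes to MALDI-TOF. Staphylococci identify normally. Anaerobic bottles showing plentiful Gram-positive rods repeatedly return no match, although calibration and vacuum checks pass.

**Possible cause.** Cutibacterium acnes reportedly lyses in this buffer and escapes collection. A thick wall is no assurance of tolerance, and harsher extraction cannot retrieve what has drained away.

**Action.** Identify colonies from an anaerobic subculture of untreated broth. Because findings are few and differ between sites, verify the loss yourself for each species. Treat equal portions of a blood-free suspension with buffer or saline, filter, compare spectra and count retained cells microscopically. Divide the buffer count by the saline count. If only the buffer portion fails, change the chemistry without extending exposure.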